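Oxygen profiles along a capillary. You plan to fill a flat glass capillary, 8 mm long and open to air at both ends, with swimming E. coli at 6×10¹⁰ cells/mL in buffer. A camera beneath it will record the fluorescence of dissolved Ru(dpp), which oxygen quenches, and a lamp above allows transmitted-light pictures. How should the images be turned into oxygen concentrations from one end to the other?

First outline the crowded, motionless middle stretch in bright-field at every time point, and exclude it from conversion. Oxygen reaches only about 350 µm from each end, yet the dye can dim among the starved cells beyond, mimicking oxygen. Settled cells may scatter the light, or the light may just cross more cells. To trust a middle reading, your conversion must give zero for sealed, deoxygenated capillaries of dye, both with equally crowded settled cells and without cells. Until then, label the middle inferred anoxic and convert only the two swimming zones.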